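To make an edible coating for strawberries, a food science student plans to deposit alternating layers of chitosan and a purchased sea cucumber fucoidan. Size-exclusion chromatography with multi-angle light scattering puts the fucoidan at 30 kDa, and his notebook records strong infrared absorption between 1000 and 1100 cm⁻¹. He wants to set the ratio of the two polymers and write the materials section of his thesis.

**1. Do his measurements show that he has a sulfated polymer to pair with chitosan?**

They do not. A product sold as fucoidan may contain none that is detectable and still yield a credible molecular weight. The absorption he noted is shared by many carbohydrates, including the small sugar alcohol mannitol. His coating relies on negatively charged sulfate binding positively charged chitosan, so he could spend weeks adjusting ratios with a powder unable to form layers. He must establish that the lot contains fucose and sulfate first.

**2. How should he examine the powder?**

He should test it as received, ideally beside a verified fucoidan.

First, he inspects the infrared spectrum at 1210–1260 cm⁻¹. A missing sulfate band there is a serious warning, while a band near 1620 cm⁻¹ suggests uronic acids.

Next, he heats 10 mg in 2 M trifluoroacetic acid at 120 °C for two hours, dries it, redissolves it and filters it. He analyzes this by anion-exchange chromatography with pulsed amperometric detection, using fucose, glucose, mannitol and uronic acid standards. An unhydrolyzed portion shows which sugars were already free. Fucose should be a major component, whereas mannuronic and guluronic acids point to alginate. He expresses amounts per gram of powder because a share of detected sugars is not mass purity.

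Finally, he measures carbon and sulfur by combustion, turning to plasma emission spectrometry for trace sulfur. He estimates sulfates per sugar as 2.25 × (%S/%C), which assumes six-carbon residues and that all sulfur is bound sulfate.

**3. What may he then use and report?**

If the three methods agree on a fucose-rich, sulfated material, he can interpret its size and begin testing ratios. There is no validated sulfation cutoff, which makes the reference sample useful. Material lacking fucose or sulfate needs replacing, and material dominated by something else must be called a mixture. Until he knows, he writes "sold as fucoidan, identity unverified," gives the lot and mass concentration, and omits molarity.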